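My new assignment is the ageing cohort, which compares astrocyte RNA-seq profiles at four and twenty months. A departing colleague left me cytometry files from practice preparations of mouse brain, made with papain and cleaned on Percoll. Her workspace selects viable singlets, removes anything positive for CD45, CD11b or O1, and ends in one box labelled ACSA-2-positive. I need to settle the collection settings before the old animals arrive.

What is inside that last box? If it begins where background ends, it holds bright astrocytes together with an ACSA-2-intermediate population. The latter supplies RNA from neurons as well as endothelium, and none of her exclusion antibodies targets either source. I can't count on neurons being fragile, because pieces of cells can clear both viability and singlet gates. If old brains yield more such events, I could mistake that for astrocyte ageing.

The essential change is to sort only the bright population. I'll split her box in two and use the populations' separate forward and side scatter patterns to refine the split.

The evidence for this is a limited set of markers, and age might alter staining, so I need a pilot at each age. I'll assay Aldh1l1, Syt1, Snap25 and Tie1 by qPCR in bright-only, whole-box and unsorted samples. Bright-only should have very little of the last three, or I'll narrow it further. I'll also watch for old astrocytes becoming dimmer before fixing common criteria for the cohort.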